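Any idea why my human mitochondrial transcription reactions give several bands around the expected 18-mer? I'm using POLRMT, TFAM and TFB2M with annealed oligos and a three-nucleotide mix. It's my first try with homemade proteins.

My best bet is ragged stalling, which you can separate from the other causes in one experiment.

1. Longer bands suggest misincorporation or traces of the fourth NTP. Use fresh, high-purity NTPs at 10 to 50 µM for five minutes. Adding the missing nucleotide's 3'-deoxy version should collapse readthrough into a 19-mer.
2. Shorter bands may be pauses caused by scarce labelled nucleotide. These disappear with a cold chase, so raise its concentration.
3. Your proteins may carry RNase. Incubate each with labelled RNA and repurify any offender.
4. Imperfect oligos can give mixed products. PAGE purify them and anneal with slight nontemplate excess.

Include a lane without TFB2M to expose promoter-independent products. If the cluster persists, check for initiation slippage or a second start by mapping the 5' ends of longer transcripts by primer extension. Length alone can mislead, because readthrough to the next position needing the missing nucleotide can mimic an upstream start.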